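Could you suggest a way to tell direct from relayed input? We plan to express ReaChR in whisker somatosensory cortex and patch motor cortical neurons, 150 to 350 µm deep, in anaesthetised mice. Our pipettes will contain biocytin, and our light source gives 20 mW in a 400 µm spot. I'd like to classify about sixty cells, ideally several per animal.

You need a test whose familiar version was worked out in slices. When a procedure changes setting, it tends to keep both its old doses and its fixes for problems that may no longer exist.

Here the dose is micromolar tetrodotoxin (TTX), which on the brain surface might leave deeper cells firing and pass off relayed input as direct. The fix is 4-aminopyridine, used to revive release after TTX. In vivo, with light as strong as yours, direct responses survive TTX by themselves while relayed ones go. We don't know why slices differ, but you can leave that convulsant out.

Start with about 15 calibration cells, each the last in its animal. Measure onset latency using 2 ms pulses at 20 mW, then put 1 mM TTX alone on the surface. Once current injection fails to evoke spikes, repeat the pulses. Persisting responses mark connected cells, and vanishing ones mean no detectable direct input. Confirm in a few that glutamate antagonists abolish the remainder, and check sections for local ReaChR-expressing cell bodies.

Then find the baseline latency that divides the groups, which may be shorter than 5 ms because responses in whisker motor cortex are fast. If they separate well, classify your remaining cells by that cutoff, with the same light and no drugs.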